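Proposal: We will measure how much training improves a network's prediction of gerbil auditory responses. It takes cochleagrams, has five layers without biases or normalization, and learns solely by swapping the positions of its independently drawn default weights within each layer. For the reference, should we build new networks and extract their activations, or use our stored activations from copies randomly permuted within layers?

Review: A reference made from a trained model can inherit properties that an untrained one lacks. If these handicap it, learning gets undeserved credit. Ordinarily, training enlarges weights, and permuting them probably saturates units and loses stimulus information. That is why one normally uses default initialization and checks early layers against a regression on their input.

However, the handicap requires training to have changed the values being permuted. This learning rule only moves them, and there are no normalization statistics to carry over. A random permutation is therefore statistically the same as a default draw. New networks would cost computation without giving a fairer reference. Use the stored activations.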